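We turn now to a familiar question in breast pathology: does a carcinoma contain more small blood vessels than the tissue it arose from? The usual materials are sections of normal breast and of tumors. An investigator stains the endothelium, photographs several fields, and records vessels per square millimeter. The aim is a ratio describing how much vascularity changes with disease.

Begin by labeling every section for both CD31 and CD36, and accept a verified vessel whichever one it carries. You need both because the endothelium itself differs between the groups. Tumor vessels are predominantly CD31-positive and CD36-negative. Within normal lobules, more than half the capillaries may show CD36 with no visible CD31, and von Willebrand factor will not recover them. CD31 alone then makes your denominator too small, while CD36 alone shortchanges the tumor.

What counts as verified? In a pilot, trace CD36-only structures into CD31-positive vessels, and look for surrounding laminin and red cells lined up inside. Leave out adipocytes and CD31-positive plasma cells, and never score a pericyte separately.

Count each profile once and divide by area, treating intralobular, interlobular, and tumor stroma as distinct compartments. Give the proportions with each marker and with both, since phenotype can change while density holds steady.

The evidence across laboratories is mixed. Check your own assay by titrating CD31 on lobular capillaries and seeing how many remain CD36-only across sensible thresholds.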